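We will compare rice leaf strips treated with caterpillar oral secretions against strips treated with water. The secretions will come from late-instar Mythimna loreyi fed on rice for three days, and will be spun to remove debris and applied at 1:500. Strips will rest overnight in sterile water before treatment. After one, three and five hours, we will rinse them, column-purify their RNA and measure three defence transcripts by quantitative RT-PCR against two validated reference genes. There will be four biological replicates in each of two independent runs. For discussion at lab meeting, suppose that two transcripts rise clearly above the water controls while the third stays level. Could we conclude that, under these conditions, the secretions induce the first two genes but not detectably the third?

Because the caterpillars ate rice, their secretions could contain rice nucleic acids that our primers would recognise. To mimic induction, though, these would have to survive an alkaline gut rich in nucleases, remain after spinning, and then persist through a 500-fold dilution and a rinse in amounts rivalling the RNA of living tissue. That is very unlikely. The same dilution and rinse, followed by column purification, make carried-over PCR inhibitors an equally poor explanation, and general inhibition would show in both reference genes.

Cutting the strips induces defence genes in its own right. However, the overnight rest lets much of that response subside, and the water controls were cut and handled in the same way. Whatever wound signal remains is shared between the groups, so it cannot by itself produce the difference. It might make the tissue more responsive, but that is part of the conditions we are describing.

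The secretions also contain plant fragments and probably gut microbes, alongside molecules made by the insect. Any of these might be the active ingredient. That would matter if we were naming an elicitor, but our claim concerns the secretions as a whole, and all of them belong to that mixture.

As for the third transcript, it could respond later, peak briefly between samples, or change too little for us to resolve. Three time points and eight biological replicates across two runs give a reasonable opportunity to see a substantial early response, and saying that it was not detectably induced under these conditions allows for the rest. The two rising transcripts also show that the secretions were active and the strips able to respond, so a failed treatment would not explain the flat result.

Yes, we could draw that conclusion with good confidence. Under these conditions the secretions would have induced the first two genes but not detectably the third, and the experiment should go ahead as planned.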